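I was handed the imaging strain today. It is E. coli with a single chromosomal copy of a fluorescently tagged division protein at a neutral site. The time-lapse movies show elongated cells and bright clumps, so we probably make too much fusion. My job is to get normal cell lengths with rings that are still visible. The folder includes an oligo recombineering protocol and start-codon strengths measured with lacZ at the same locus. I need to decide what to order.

My first thought is to order the weak codon from the lacZ list. But the locus only fixes what lies upstream. My fusion has different early coding sequence, so that codon could be severalfold off, and the supposedly weaker of two could be stronger. I need to choose on the fusion itself.

I'll check its opening codons for in-frame starts, then order an oligo with all three start bases randomized. Mismatch repair can bias recombineering, so I'll sequence the edited pool to see what I really have.

Unedited cells dilute the search too. If half are edited evenly and three codons work, f is 3/128, and 1 − (1 − f)^n reaches about 99% at 200 colonies. I can image that many in multiwell plates, scoring length, rings and growth against the parent.

Odd codons stay in if the cells look right. I'll sequence the best, reintroduce each edit and image again. I know of little evidence for chromosomal fusions, so I'll check abundance and size on a blot before writing "reduced expression".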